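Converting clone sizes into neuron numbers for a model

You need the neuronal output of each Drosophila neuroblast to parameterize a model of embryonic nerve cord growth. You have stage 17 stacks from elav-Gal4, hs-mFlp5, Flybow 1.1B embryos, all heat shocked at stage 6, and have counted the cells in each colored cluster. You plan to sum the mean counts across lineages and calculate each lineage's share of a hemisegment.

**Problem:** The sum will run low and the shares will be distorted.

**Likely cause:** Recombination seems to follow delamination, often after the neuroblast has divided once. A stage 6 shock therefore undersamples late lineages, roughly one in five, and omits first-born cells from many recovered clones. Averaging more stacks preserves these biases.

**Remedy:**

1. Keep your present data for early lineages.
2. Shock a separate one-hour collection at stage 11, after 6–7 hours at 25°C. Try 28 minutes at 37°C, followed by 20 hours at 14.5°C and 2 hours at 25°C before imaging.
3. Use that cohort for late lineages such as NB3-3 and NB5-4. Exclude its truncated early lineages from your means.
4. Match clones to dye-labeled references by location and projections, noting absent cells. Exclude glia, which elav-Gal4 can also label.
5. Enter clone counts as lower bounds, and unrecovered lineages as unknown. Where the model requires full output, label single neuroectodermal cells with DiI.

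**Check:** The evidence for this timing is indirect, so compare lineage frequencies between your cohorts before fitting anything.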